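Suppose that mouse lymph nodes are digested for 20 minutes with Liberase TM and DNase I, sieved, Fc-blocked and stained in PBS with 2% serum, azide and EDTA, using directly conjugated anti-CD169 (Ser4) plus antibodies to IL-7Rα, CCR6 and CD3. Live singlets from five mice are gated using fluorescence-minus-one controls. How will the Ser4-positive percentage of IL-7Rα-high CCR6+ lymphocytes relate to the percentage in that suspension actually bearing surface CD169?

The CD169 in a lymph node starts mainly on subcapsular sinus and medullary macrophages. Digestion and sieving can fragment these fragile cells, leaving membrane blebs attached to neighbouring lymphocytes, including the IL-7Rα-high CCR6+ population. A lymphocyte with a small bleb can pass both the viability and singlet gates, and EDTA need not detach it. This could account for much of the staining. However, such a cell really does bear surface CD169 in the suspension, so transfer changes the antigen's origin without making the count false.

The next possible loss is proteolysis. Liberase could trim some CD169, but a 20-minute digestion is unlikely to remove the epitope wholesale, and protein removed entirely is no longer on the suspended cells anyway. Azide limits internalisation during staining. Cells carrying very little antigen may fall below the gate, causing a modest undercount, although a fragment of CD169-rich macrophage membrane should usually be readily detectable.

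The last step is conversion of antibody binding into a positive event. Fluorescence-minus-one controls account for background and spectral spread, but not nonspecific binding. Fc blocking, serum, direct conjugation and dead-cell exclusion should keep that contribution small, while singlet gating removes most conjugates with whole macrophages.

The Ser4-positive percentage should therefore approximately match the percentage actually bearing surface CD169 in that suspension. It may greatly exceed the percentage that synthesises CD169, and need not reflect the percentage bearing it in the intact node. Those separate questions would require Siglec1 transcript measurements and imaging.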